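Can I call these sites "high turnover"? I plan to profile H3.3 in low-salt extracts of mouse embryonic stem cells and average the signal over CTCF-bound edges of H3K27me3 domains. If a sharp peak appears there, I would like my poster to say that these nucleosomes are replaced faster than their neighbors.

The peak alone won't support that, since abundance depends on removal as well as deposition. In Drosophila S2 cells, average low-salt H3.3 peaks where metabolic labeling of new histones dips at dCTCF-bound boundaries and several other classes, although both rise at GAGA factor sites. That mismatch isn't established for mouse CTCF sites.

To address turnover, get labeling from your stem cells and plot it with H3.3 and nucleosome density across the boundaries and flanks. If only H3.3 rises, drop the turnover claim. Until you have that comparison, write "H3.3 enrichment" on the poster.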